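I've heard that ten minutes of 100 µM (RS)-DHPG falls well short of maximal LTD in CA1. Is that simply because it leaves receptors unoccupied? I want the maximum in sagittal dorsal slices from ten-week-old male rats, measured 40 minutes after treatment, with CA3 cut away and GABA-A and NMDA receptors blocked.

In your preparation, 100 µM does give only about half the maximum. Incomplete activation of group I metabotropic glutamate receptors is the probable reason, though injury, slow washout or off-target action might add depression at higher concentrations.

Give separate slices 0, 10, 30, 100, 300, 1,000 or 3,000 µM. At the high concentrations, check that fibre volleys hold steady and that blocking mGlu1 and mGlu5 together prevents LTD. If either check fails at 1 mM, retest at 300 µM. Once your top two concentrations agree, fit a variable-slope curve and report its plateau.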